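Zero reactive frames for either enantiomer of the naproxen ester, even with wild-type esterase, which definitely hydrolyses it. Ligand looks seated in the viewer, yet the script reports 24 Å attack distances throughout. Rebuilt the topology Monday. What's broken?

Your script is probably measuring the wrong atoms. Rebuilding a topology can change atom order, hydrogen counts or residue numbering, so old indices may now point somewhere else entirely. A seated ligand with a steady 24 Å distance, even in wild type, strongly suggests an analysis error, and the trajectories may be fine.

Open one frame using exactly the topology and trajectory the script reads, with no viewer wrapping or alignment. Measure from the catalytic serine's side-chain oxygen to the ester carbonyl carbon by hand, expecting roughly 3 to 5 Å. Then have the script print the chain, residue, atom name and coordinates of both selections.

- If the atoms differ, the selections are stale. Regenerate index files, select by residue and atom name, and require exactly one match each. Check for renamed ligand atoms, zero-based versus one-based indexing and, in an oligomer, a serine from the wrong chain.

- If the atoms are right but their raw coordinates are far apart, suspect periodic imaging, especially if you previously viewed a centred trajectory. Use minimum-image distances, or make molecules whole and centre the complex before fitting, using autoimage in cpptraj or trjconv in GROMACS.

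- If the names look right but bonds are scrambled, the topology and trajectory have different atom orders. Matching atom counts won't protect you. Analyse each run with the topology that produced it.

- If the distance is still 24 Å by hand after imaging, you have either the wrong serine or a ligand in another pocket. Identify the nucleophile by its neighbouring catalytic histidine, and redock and rerun if the ligand is misplaced.

An older wild-type run with its original topology makes a useful control, and comparing the two topologies should show what changed on Monday.

If distances become sensible but reactive frames stay at zero, test each criterion separately, since angle and oxyanion hole selections may be stale too. Also check that the rebuild left the catalytic histidine neutral, with its proton on ND1 so NE2 can accept the serine's.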